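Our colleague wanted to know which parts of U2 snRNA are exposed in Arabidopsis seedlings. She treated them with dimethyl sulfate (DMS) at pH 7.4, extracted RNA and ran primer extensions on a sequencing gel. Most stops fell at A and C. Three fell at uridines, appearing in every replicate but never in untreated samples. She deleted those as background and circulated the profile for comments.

Restore those three stops and plot them separately, excluding them only from folding restraints. They may mark pseudouridine, which sequences as U but appears more reactive toward DMS. Before offering a structural explanation, treat RNA that never saw DMS with the carbodiimide CMCT, then with alkali, which strips adducts from G and U but spares those on pseudouridine. Repeat the primer extension beside a control without CMCT. A matching CMCT-dependent stop indicates a probable accessible pseudouridine. Evidence for this link is thin and varies between labs, so test each site.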